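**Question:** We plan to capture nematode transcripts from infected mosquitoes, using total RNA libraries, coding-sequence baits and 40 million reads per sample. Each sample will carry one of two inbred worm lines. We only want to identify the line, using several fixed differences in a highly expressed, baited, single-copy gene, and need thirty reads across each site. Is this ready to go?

**Best answer:** Having capture as the sole purification does raise a flag, because whatever slips through eats into usable depth. For a eukaryote, multimapping rRNA can reduce the countable portion of mapped reads to 20-30%, against about 50% with prior poly(A) selection and 90% for bacteria. Reports are mixed and the reason is unsettled, so anyone profiling weak genes should check their own fractions.

You may well get that carryover, but it won't change your answer. Even if only a fifth of reads map to the worm and a fifth of those are coding, you'll have 1.6 million coding reads. A highly expressed gene should clear thirty comfortably, and ribosomal reads can't change which bases it carries. Run the total RNA captures and call the lines at your stated threshold.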